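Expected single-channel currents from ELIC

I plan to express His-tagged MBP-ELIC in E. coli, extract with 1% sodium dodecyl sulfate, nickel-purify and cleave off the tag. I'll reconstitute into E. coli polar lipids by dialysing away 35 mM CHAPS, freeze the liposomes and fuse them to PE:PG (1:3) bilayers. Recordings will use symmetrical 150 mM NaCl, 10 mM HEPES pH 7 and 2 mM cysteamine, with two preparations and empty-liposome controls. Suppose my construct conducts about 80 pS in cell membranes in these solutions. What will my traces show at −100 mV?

Let's follow the channel from the bacterial membrane, where it is a pentamer held together by noncovalent contacts. We then add 1% SDS, which is likely to separate the subunits and unfold their extracellular ligand-binding domains. Nickel can still capture a His tag on denatured protein, so we could get a convincing band with no working channel. Residual SDS may also hinder tag cleavage.

Next we add CHAPS and lipid and dialyse. Some membrane proteins refold this way, but ELIC must rebuild its beta-rich domains and assemble five subunits correctly. We should expect mostly aggregates or misfolded protein in the liposomes. A bilayer can detect a rare survivor, but we cannot count on one.

Could bacterial expression or artificial lipids change conductance instead? ELIC is bacterial and functions in PE:PG, so those are minor concerns, affecting gating more than the open pore.

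An intact channel would give 80 pS × −100 mV, or −8 pA. Here we will most likely see a flat baseline like the empty-liposome controls, perhaps with irregular leaks, and no reproducible cysteamine-dependent steps. We should replace SDS with dodecyl maltoside and confirm pentamers by gel filtration before reconstitution. Then we can expect openings near −8 pA.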